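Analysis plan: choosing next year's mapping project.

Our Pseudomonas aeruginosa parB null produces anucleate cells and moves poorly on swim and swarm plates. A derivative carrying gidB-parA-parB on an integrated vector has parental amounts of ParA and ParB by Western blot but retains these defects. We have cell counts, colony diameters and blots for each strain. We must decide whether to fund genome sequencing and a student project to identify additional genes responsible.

Funding will depend on the phenotype of a strain whose native locus has been restored. The present data do not establish that another gene is involved, because a parB integrant can retain segregation and motility defects despite normal-looking protein levels. Subtle dosage imbalance is the suspected reason. This behavior is thinly documented, so we will keep the integrant in our comparison.

We will first resolve the duplication by sacB counterselection, rebuilding the vector if it lacks that marker. Resolution can leave either allele, so PCR and sequencing must show a single wild-type locus without vector.

Parent, null, integrant and revertant will then be sampled in the same medium and growth phase, since either variable can shift mutant anucleate frequencies about twofold. We will count at least 5,000 cells to support full recovery and assess swimming and swarming individually.

If the revertant matches the parent, we will assign the defects to the replaced region and drop the gene search. We will fund mapping only for traits that persist in a verified revertant.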